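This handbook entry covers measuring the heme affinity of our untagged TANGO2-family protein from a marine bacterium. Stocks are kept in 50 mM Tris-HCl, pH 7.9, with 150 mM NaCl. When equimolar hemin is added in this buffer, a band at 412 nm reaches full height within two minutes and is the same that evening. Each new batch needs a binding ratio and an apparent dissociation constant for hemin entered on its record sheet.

Some TANGO2-family proteins take over four hours to develop a Soret band with ferric hemin. A weak or missing early band therefore calls for a six-hour comparison with and without reductant. Our protein reaches a stable endpoint within two minutes in plain buffer, so use an ordinary short titration.

1. Dissolve hemin freshly in DMSO and protect it from light. Hemin aggregates in water, which makes old aqueous stocks unreliable.
2. Prepare tubes of 10 µM protein in storage buffer at 20 °C. This is the buffer in which prompt binding is established.
3. Add hemin to cover 0–30 µM, keeping DMSO equal throughout. Place several points around 10 µM, where tight 1:1 binding would bend the curve.
4. Make a hemin-only tube for every concentration, because free hemin also absorbs in the Soret region. The tube without hemin supplies the protein-only control.
5. Leave the tubes in the dark for ten minutes, then scan from 300 to 600 nm. Reread a low-hemin tube five minutes later, since dilute mixtures can settle more slowly.
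6. Correct all spectra for buffer and subtract both controls. The remaining ΔA at 412 nm reflects complex formation.
7. Fit ΔA = ΔAmax × [S − √(S² − 4PH)]/(2P), with P as total protein, H as total hemin, and S = P + H + Kd. This form allows for the substantial share of hemin that the protein removes from solution.
8. Record the apparent Kd, buffer, temperature, and incubation time. Saturation near 10 µM suggests a 1:1 ratio. If the curve has a very sharp corner, give only an upper limit for Kd, because this protein concentration cannot resolve much tighter binding.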